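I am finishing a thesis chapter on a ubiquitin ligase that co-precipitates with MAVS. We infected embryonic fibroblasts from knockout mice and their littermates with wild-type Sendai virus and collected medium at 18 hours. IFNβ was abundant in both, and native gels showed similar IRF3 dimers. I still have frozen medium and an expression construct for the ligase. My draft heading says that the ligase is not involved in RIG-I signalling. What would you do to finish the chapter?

Hold that heading until you have tried other stimuli. Wild-type Sendai can give abundant, equal interferon even when a contributing protein is absent, and IRF3 can dimerise normally despite defects elsewhere. The precedent is limited to TRAF6 in mouse fibroblasts, so I cannot give you odds.

1. Make your main experiment a comparison of wild-type Sendai with established C- or V-deficient strains, using one dose and harvest time. Include Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA, which is free of viral antagonists.

2. Assay your frozen medium and the new samples for IL-6, IFNα and IFNβ. Follow up reduced IL-6 with NF-κB DNA binding, even if interferon is intact.

3. Keep the IRF3 gels, but track IRF7 through IFNα transcripts other than α4. Sample early and measure protein too, because late transcripts can reverse the difference.

4. Use your construct to rescue any defect under the conditions that uncovered it, and compare viral replication between genotypes.

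For now, write that IFNβ secretion was unchanged 18 hours after this dose of wild-type Sendai, leaving a role downstream of RIG-I unresolved.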